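A mass spectrometrist naturally assumes that an ion with the right formula represents a compound in the extract. However, bacterial surfactants bearing one sugar can give signals for versions bearing two, probably because loose sugar attaches inside the instrument.

Similarly, protein subunits joined in pairs by polysulfide treatment can appear single after labelling for a gel, probably because the label breaks a fragile sulfur bridge. Each measurement manufactures one of the species it reports.

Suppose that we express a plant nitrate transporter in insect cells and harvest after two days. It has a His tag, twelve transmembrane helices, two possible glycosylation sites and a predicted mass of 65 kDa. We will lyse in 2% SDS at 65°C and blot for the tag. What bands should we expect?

This plan also puts an energetic step between sample and readout, where new forms can arise at the original's expense. Hot lysis takes the place of the instrument or label, although the change here would be aggregation.

Direct SDS extraction at 65°C can drive most of a multipass protein into a discrete band roughly 25% above its monomer. Suspect a strong aggregate just over prediction, mimicking a glycoform, and a weak monomer below prediction even if glycosylated. That spacing rests on one protein, so check yours before labelling anything.

1. Freeze-thaw half the cells with protease inhibitors, and pellet membranes at 100,000 g for 30 minutes at 4°C.
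2. Extract overnight at 4°C in 1% dodecyl maltoside, spin again, and keep the supernatant.
3. Leave in reducing sample buffer overnight at room temperature.
4. Run beside the other half, lysed in hot SDS. Mark bands that grow there as lower ones fade as probable aggregates.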